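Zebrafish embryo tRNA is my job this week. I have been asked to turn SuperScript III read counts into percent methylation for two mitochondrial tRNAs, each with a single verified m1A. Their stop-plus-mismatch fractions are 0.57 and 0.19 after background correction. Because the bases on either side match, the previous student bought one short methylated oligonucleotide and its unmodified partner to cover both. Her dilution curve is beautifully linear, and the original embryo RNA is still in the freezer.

That straight line tells me how the enzyme treats the oligonucleotide. Using it for both tRNAs would assume that all three templates expose their m1A equally often, and matching adjacent bases cannot guarantee that. Short, loosely folded templates tend to stop this enzyme efficiently, whereas a native site may let it through with the correct base much of the time. Folding is a suspected explanation, though unproven. My 0.19 site could be just as methylated as the other, or more so.

There is little evidence on how widespread this is, so I will find out for these tRNAs. I will capture each species from the freezer stock, check its purity, and digest it for LC-MS with an isotope-labelled internal standard. Its adenosine count times the measured m1A/A gives occupancy, good to around 10%. Dividing 0.57 and 0.19 by their respective occupancies then gives two detection factors, each reusable only for that tRNA under unchanged conditions.

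Until then, I can say only that methylation is at least 57% and at least 19%, provided stopped and extended cDNAs were recovered equally.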